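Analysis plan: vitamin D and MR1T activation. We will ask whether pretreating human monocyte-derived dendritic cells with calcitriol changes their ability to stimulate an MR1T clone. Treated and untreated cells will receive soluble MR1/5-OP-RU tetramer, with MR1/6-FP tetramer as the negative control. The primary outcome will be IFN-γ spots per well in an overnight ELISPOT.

A pilot will fix the dose, because MR1/6-FP tetramer, although silent when plate-bound, can elicit IFN-γ at high concentrations with dendritic cells. That evidence is qualitative and confined to one clone, so we will check ours. Using treated and untreated dendritic cells with our clone, we will titrate both tetramers across every planned dose, alongside reagent-free wells. If the control rises, we will try lower doses without assuming this will work. The primary analysis will use only matched doses at which MR1/5-OP-RU stimulates and MR1/6-FP remains at background in both groups.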